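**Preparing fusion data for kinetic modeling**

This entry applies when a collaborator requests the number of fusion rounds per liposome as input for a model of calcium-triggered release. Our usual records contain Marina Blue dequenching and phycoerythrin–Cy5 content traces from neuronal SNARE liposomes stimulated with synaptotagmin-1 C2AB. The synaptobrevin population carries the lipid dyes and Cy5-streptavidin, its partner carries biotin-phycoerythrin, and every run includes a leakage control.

These traces arise as lipid dyes move apart and trapped probes meet. Their amplitudes therefore reflect where the probes started as well as how much fusion occurred. With C2AB, reversing the placement can greatly weaken both signals.

1. Prepare a reversed pair, with lipid dyes and Cy5-streptavidin in the syntaxin-1–SNAP-25 liposomes and biotin-phycoerythrin in the synaptobrevin liposomes. One arrangement cannot expose its own bias.
2. Match size, lipid concentration, protein incorporation and probe spectra, because batch differences can imitate an orientation effect.
3. Run both pairs together across independent preparations, with 5 µM external unlabeled streptavidin to block signal from leakage.
4. Compare orientations before fitting. If they differ beyond preparation variability, send both datasets and withhold the number of rounds. Neither averaging nor a general correction factor recovers it.
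5. If both readouts agree between orientations, calibrate FRET efficiency E against dye density x in both membranes. One equal-sized round gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x). This is only about 15–20% at 1.5 mol% of each dye, so raw percentages would mislead the model.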